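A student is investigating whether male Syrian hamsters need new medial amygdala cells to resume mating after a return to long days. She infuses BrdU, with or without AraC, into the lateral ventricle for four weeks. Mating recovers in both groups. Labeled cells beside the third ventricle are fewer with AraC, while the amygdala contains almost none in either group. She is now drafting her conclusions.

**1. Can she conclude that new amygdala cells are rare or unnecessary?**

She can conclude neither. In rats, these drugs act chiefly near the ventricles and appear to miss the medial amygdala, probably because they are cleared on the way. That evidence is only qualitative, and hamsters need direct testing, but limited reach could explain both the sparse label and the recovered mating.

**2. Would injecting the BrdU solve the problem?**

It would address only the labeling. She should give both groups daily intraperitoneal BrdU throughout treatment and omit it from the pumps. However, ventricular AraC might still leave the amygdala's progenitors untouched.

**3. What must she establish before repeating the mating tests?**

She must show that AraC lowers amygdala counts. Using injected BrdU, she should calculate 1 − (mean AraC count ÷ mean vehicle count) there and in a periventricular nucleus. If both counts fall, she can proceed. If neither falls, she should check dose and delivery. If only the periventricular count falls, she should validate local infusion or choose another target.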